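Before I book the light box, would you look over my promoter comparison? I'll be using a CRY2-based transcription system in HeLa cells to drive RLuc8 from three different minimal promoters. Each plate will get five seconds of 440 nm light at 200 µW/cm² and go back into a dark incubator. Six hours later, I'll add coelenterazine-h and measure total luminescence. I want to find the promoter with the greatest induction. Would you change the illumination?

Your illumination can stay as it is. The time to worry is when blue light reaches RLuc8 and coelenterazine-h during a recording or just before a reading. A pulse like yours, which comes to 1 mJ/cm², then dims the cyan emission and can make a BRET sensor appear activated. For those recordings I would drive CRY2 at 490 nm and test the pulse on cells carrying only the sensor.

That dimming is over within two minutes, however, and your measurement comes six hours later. You won't even have added substrate when the light is on. Moving away from CRY2's absorption peak would gain you nothing here.

For each promoter, prepare replicate illuminated wells and matched wells on a plate kept dark. Keep cell numbers and transfection conditions consistent, and use the same interval between substrate addition and reading throughout. Subtract background, then divide the illuminated signal by the dark signal to obtain fold induction.

Book the box and use your five-second, 440 nm pulse as planned.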